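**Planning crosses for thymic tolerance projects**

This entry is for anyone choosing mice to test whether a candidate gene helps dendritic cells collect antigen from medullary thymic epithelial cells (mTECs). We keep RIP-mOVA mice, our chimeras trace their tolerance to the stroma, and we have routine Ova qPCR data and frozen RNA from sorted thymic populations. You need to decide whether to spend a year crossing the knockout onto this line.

Establish that the line's dendritic cells lack sense Ova RNA before you breed. If they make antigen themselves, a real uptake defect could be hidden.

1. Review every subset against nontransgenic cells, because chimeras do not locate RNA. Expect several RIP-mOVA antigen-presenting subsets, including dendritic cells, to be positive.
2. Scale Ova and an epithelial marker to mature mTECs using 2^(−ΔΔCt). A large Ova excess makes carryover unlikely.
3. Make separate cDNAs with the reverse primer (sense) and forward primer (antisense). Routine cDNA can capture both strands, which may explain the broad signal, although true expression remains possible.
4. Include enzyme without primer, because self-priming blurs the distinction. High background calls for tagged primers.
5. Derive background-corrected sense (S) and antisense (A) copies from standard curves. Record S and S/(S+A), since only sense RNA encodes antigen.
6. Locate sense RNA in sections with cell markers, because this protocol needs local validation.
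7. If doubt remains, consider RIP-OVAhi, whose signal is confined to mature mTECs despite the shared promoter. Confirm this in our stock, and remember that its antigen is secreted rather than membrane-bound.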